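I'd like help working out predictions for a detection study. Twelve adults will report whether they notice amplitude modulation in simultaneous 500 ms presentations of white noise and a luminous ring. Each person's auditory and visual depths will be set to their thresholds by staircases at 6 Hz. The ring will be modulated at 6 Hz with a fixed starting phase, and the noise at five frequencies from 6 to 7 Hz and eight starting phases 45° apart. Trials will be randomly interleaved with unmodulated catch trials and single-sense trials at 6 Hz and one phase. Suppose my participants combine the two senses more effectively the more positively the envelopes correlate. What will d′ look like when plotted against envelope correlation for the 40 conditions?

I'll start with the envelopes. At 6 Hz, their correlation is the cosine of the phase difference, spanning −1 to +1. At 7 Hz, they drift half a cycle apart during the presentation, narrowing the range to roughly ±0.6.

Next the sound reaches the ear, where I wonder whether some conditions are simply easier to hear. Modulation sensitivity is nearly flat from 6 to 7 Hz, and every stimulus contains at least three cycles, so frequency and onset phase should matter little. To mimic the trend, audibility would have to track correlation, yet each frequency supplies both positive and negative correlations, and the best-correlated starting phase shifts with frequency.

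Then the signals meet in the brain. An uncompensated 20 ms lag would shift the preferred phase by about 45°, adding scatter against physical correlation. Your supposition puts the optimum near physical alignment, although I would check each person's phase curve before pooling.

Finally, all conditions share one false-alarm rate, so differences in hits carry through to d′. I expect d′ to rise with envelope correlation, lowest for antiphase conditions and highest near in-phase 6 Hz, with the five frequencies roughly following one curve. The rise need not be linear, and negative correlations should still give positive d′ because each sense retains its own evidence.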